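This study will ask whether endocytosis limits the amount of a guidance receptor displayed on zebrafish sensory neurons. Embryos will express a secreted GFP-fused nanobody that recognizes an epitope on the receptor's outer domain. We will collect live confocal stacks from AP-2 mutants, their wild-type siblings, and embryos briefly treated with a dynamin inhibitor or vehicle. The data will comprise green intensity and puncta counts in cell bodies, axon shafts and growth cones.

We will interpret green as receptor that is or has been exposed, and will not require brightening as evidence of blocked uptake. Chronic AP-2 loss dims a comparable DMA-1 reporter in C. elegans PVD neurons, probably by depleting internalized label, although the mechanism is unsettled. That effect is not established for fish, other receptors or acute inhibition, so we will check for it here.

1. We will tag the endogenous locus, since overexpression can misplace a receptor. A cytoplasmic red tag will separate red-only biosynthetic receptor from dual-colored receptor that has reached the surface.

2. The principal imaging analysis will establish where the green resides. Mutants, siblings and epitope-free controls will be imaged at the same settings, with Rab7 in a third channel. Background-corrected punctate and diffuse green will be summed separately. If much is endosomal, intensity will not serve as a surface estimate. Signal outside Rab7 compartments will not be presumed to lie on the plasma membrane.

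3. We will compare red intensity, retention in the soma and nanobody secretion between genotypes. If mutants produce or deliver less receptor or nanobody, we will not attribute dimming to uptake. Otherwise, a selective decline in endosomal green will count as support for reduced internalization.

4. Inhibitor and vehicle groups will be handled in parallel, with directly tagged puncta counted separately in each region. Largely qualitative evidence in worms indicates that regions can respond differently to a dynamin block, and Drosophila cells take up GPI-anchored GFP despite dynamin inhibition. Disappearance will therefore support an endocytic origin, while persistence will not rule it out. For persistent puncta, we will confirm inhibition, for example with transferrin uptake, then examine dual labeling, endosome markers and the AP-2 mutants.

5. Live brightness will stand for surface abundance only if independent evidence shows equal labeling and mostly plasma membrane signal in every group. By default, our surface endpoint will come from intact neurons cultured from embryos without the nanobody transgene, labeled and washed at 4°C and fixed without warming.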